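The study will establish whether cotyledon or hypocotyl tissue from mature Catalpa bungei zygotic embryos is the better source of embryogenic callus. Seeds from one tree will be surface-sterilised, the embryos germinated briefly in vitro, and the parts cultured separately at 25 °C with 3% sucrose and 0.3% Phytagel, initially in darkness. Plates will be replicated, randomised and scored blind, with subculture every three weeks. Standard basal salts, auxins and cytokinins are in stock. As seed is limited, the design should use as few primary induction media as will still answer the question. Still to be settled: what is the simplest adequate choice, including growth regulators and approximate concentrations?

The smallest possible design places both tissues on one medium, so the issue is whether a ranking obtained that way would be informative. Basal salts are unlikely to decide it. Full-strength MS generally supports callus from young seedling tissue, and there is little reason to expect a change of salts to reverse a substantial difference between two parts of the same embryo.

Genotype could matter, because seeds from one tree of an outcrossing species are genetically distinct. However, each embryo supplies both tissues, so pairing them removes that variation at no cost in seed. Explant size and wounding also differ between a flat cotyledon and a cylindrical hypocotyl. Pieces of roughly 5 mm, scored for the presence of embryogenic callus instead of its mass, make that difference minor.

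Hormone response is harder to dismiss. Cotyledons and hypocotyls differ in endogenous auxin, transport and sensitivity, so the same medium does not deliver the same effective stimulus to each. A 2,4-D medium is the conventional starting point, but in woody species it can yield abundant callus that never becomes embryogenic, while some respond better to a weaker auxin with more cytokinin. A single formulation could therefore favour one tissue by accident, or return two zeros after consuming the seed. A concentration grid would spread the material too thinly, whereas two contrasting regimes address most of this risk. Each embryo can serve both, with one cotyledon and half the hypocotyl assigned at random to each.

The study will therefore use two MS induction media, one containing about 1 mg/L 2,4-D with 0.5 mg/L benzyladenine, and the other about 0.2 mg/L NAA with 2 mg/L benzyladenine. As the sole precaution, callus will count as embryogenic only once it forms somatic embryos after transfer to a common hormone-free medium. Agreement across media will identify the better source, and a reversal will identify the better pairing. Confidence in the design is good, although the concentrations remain reasoned starting values.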